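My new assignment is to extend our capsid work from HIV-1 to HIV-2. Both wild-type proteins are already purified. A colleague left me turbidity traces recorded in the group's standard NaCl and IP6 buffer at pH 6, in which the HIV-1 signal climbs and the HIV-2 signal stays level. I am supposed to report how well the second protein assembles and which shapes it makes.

A quick report would call this protein incapable of assembly, when the likely culprit is the anion. I could waste a week adding salt, because HIV-2 capsid stays unassembled in NaCl up to 3 M, with or without IP6. In 1 M glutamate, I should see cloudiness within minutes.

If I changed only the salt, I would make a second mistake and report that it forms mostly spheres. That is what acidic conditions do to HIV-2, although they give HIV-1 cones. For cones and tubes I want pH 7.0.

Tomorrow I will set up final concentrations of 1 M potassium glutamate, 50 mM potassium HEPES and 1 mM IP6 at that pH, with protein going in last to 200 µM. I will watch absorbance at 350 nm against a protein-free blank for an hour at 37 °C, then stain an unspun sample, since clumps scatter light too. If cones are scarce, I will push the protein toward 500 µM.

The evidence is thin and other groups' results are mixed, so a matched NaCl tube at pH 7.0 will be my own check.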